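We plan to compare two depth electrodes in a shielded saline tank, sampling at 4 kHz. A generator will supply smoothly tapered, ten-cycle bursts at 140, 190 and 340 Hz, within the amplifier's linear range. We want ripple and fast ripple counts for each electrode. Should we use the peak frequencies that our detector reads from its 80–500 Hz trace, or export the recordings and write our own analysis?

You would be measuring frequency on a signal already restricted in frequency, which can mislead. A short burst has a broad spectrum, so one centered outside a filter's range can push enough energy through to be detected, while its real peak is removed. In patients, that is how a strong 65 Hz gamma burst gets counted as a ripple.

For that to happen, though, something has to be producing bursts outside the band. Your only source is the generator, and its slowest burst is at 140 Hz. With ten smoothly tapered cycles, all three spectral peaks sit comfortably within the passband, and saline has no gamma rhythm to add.

Use the detector's frequencies. Count peaks from 80 to under 250 Hz as ripples and those from 250 to 500 Hz as fast ripples, then compare each electrode's totals with the numbers delivered.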